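Dear student,

A tenfold dilution into unlabelled medium is supposed to stop trypanosomes from building radioactive amino acids into protein, so that the labelled protein's departure can be timed. In some lines labelling carries on, possibly from a pool inside the cells, and transport looks slower than it is.

People recording small cation currents in white blood cells have a similar difficulty. They silence an unwanted anion current by preventing swelling and replacing chloride. Yet the recording itself activates the channel, and the substitute ions still pass through it, inflating the measurement. In both cases, a process presumed stopped goes on contributing signal. Now to your plan.

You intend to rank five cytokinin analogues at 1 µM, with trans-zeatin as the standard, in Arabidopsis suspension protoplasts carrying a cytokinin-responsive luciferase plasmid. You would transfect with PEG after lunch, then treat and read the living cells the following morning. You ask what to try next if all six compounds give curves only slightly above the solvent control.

You too have a period during which nothing is supposed to be happening, and any activity that persists through it will end up in the baseline. Hormone-free expression from your plasmid corresponds to the continued labelling and the surviving current. Luciferase probably piles up all night, until even a strong agonist adds proportionally little. You might then dismiss useful analogues as feeble.

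Those other workers can add a blocker, but blocking protein synthesis would abolish your response too. What you can control is time. An overnight rest brightens the background and can bury most of the reporter's response, while the cells' own cytokinin genes respond well. So transfect early, add D-luciferin to 200 µM six hours after washing, and take an hour of baseline readings. Add the compounds at seven hours, with at least four wells each, and make sure that zeatin stands clear of solvent before you rank the rest.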